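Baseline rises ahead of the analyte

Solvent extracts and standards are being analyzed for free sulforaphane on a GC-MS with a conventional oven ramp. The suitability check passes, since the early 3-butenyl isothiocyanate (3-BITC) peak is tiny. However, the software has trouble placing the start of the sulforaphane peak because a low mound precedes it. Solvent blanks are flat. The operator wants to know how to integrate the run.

Identify the mound before adjusting the integration. It may be sulforaphane that decomposed during separation, which your suitability check cannot see because the early peak reflects only inlet breakdown.

1. Extract m/z 113 over an entire full-scan run of pure standard. If the mound's spectrum matches 3-BITC, the column is too hot.

2. Make the essential correction by giving the oven a 150 °C plateau that lasts until sulforaphane has finished eluting. Only then heat to 280 °C. Lower the plateau if the mound persists.

3. Resist cooling everything else. Expect less than 1% loss from a 225 °C inlet at 20:1 split, and nothing detectable from a 290 °C transfer line. A much colder inlet may collect deposits.

4. Recalculate percent degradation from peak areas as 100 × 3-BITC / (3-BITC + sulforaphane), targeting under 1%. This figure is falsely reassuring while any mound remains.

The effect is only qualitatively documented and may be smaller on short columns. Judge any faster method against the plateau method by both the mound and the analyte-to-internal-standard ratio.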